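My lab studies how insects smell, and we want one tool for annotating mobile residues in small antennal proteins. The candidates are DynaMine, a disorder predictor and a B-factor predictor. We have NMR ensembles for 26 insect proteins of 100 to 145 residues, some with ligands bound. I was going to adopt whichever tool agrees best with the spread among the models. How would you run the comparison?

Add a fourth contestant that the others must defeat: secondary structure predicted from sequence, coded as helix = 1, strand = 2, coil = 3. Any tool that notices loops will agree somewhat with your ensembles, and even established predictors may offer nothing more. Picking the best of three would hide that.

1. Remove rigid-body motion by fitting ten-residue sliding windows, then average the RMSDs each residue receives.
2. Convert DynaMine output to 1−S².
3. Obtain every contestant's Spearman coefficient for every protein as the Pearson correlation of ranks, with ties averaged.
4. Subtract the three-level code's coefficient from each tool's, protein by protein. Require a positive median difference and a significant Wilcoxon signed-rank result.
5. Put CABSflex through the same scoring, using one experimental model each, to see what is attainable. Count the fractions reaching 0.6, which is very good, and 0.7, which is excellent.

Those thresholds rest on limited evidence, so let your own simulations guide you. Check bound ligands and disulfides wherever agreement is strongly negative. If no tool wins, report that none showed an advantage, remembering that 26 proteins may not reveal a small one.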